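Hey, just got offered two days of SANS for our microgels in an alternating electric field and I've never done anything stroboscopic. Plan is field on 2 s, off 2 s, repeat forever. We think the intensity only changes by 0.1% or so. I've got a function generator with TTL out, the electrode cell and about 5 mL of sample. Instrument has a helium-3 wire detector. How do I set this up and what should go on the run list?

Send the TTL to both your field amplifier's gate and the instrument's trigger input, and record in event mode so that you can choose bins afterwards. Contact the instrument scientist now about trigger levels, electrical safety and event recording. Otherwise, use about 20 frames of 200 ms. Use a kHz carrier during the on period to limit electrolysis, and D2O for contrast.

Counts will be your limit. Seeing 0.1% at three sigma takes about 20 million counts per state in each Q band, so choose one detector setting, bin coarsely and study only a few conditions. Keep dead time to a few percent and normalize by frame duration, because monitor noise can hide the signal. Keep sectors parallel and perpendicular to the field separate, as their changes may cancel.

Some wire detectors have their own frame-locked modulation, which can rival your signal and survives averaging. It can mimic a transmission change and spread along the wires into low Q, so minimize leakage past the beamstop and don't normalize frames by the beam spot.

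Start with transmissions, empty cell, solvent, blocked beam and a static sample curve. Next, cycle the field with solvent only, using identical triggering, frames and geometry and comparable statistics, to catch this modulation and any switching noise. Unless negligible, subtract its variation about the cycle mean from the sample's. Also cycle the sample at zero amplitude. Then spend several hours at your highest safe field, checking that it relaxes within 2 s. Use day two for lower amplitudes and a fresh repeat.

Save in 15 to 30 minute files so that bubbles only cost you one. Test the cell for heating beforehand, because microgel deswelling could easily mimic your signal.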